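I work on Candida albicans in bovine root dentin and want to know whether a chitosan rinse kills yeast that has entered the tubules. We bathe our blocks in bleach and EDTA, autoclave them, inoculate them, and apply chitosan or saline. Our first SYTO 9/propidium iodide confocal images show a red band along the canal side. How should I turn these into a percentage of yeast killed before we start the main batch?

Change the cleaning bath before making more blocks. Bleach is sodium hypochlorite, which attacks dentin collagen, and EDTA adds to the erosion. The damaged tissue can stain red with no organisms present, forming a band that weakens inward. A red/total calculation would credit that band to chitosan. Extra washing or thiosulfate will not repair the tissue.

Cut and instrument fresh blocks under saline. Apply 17% EDTA with sonic activation for the shortest time that opens the tubules, then wash in ultrapure water.

Include untreated blocks with and without yeast, and yeast-free blocks for every rinse. Stain a few uninoculated bleached blocks too. The evidence is sparse and may not transfer to your model, so this will show whether your old bath produces the band. Keep imaging depths and settings constant.

At high magnification, count only recognizable yeast cells and calculate 100 × red cells/(red + green cells). Yeast-free blocks should yield almost none. If you add bleach as a positive control, expect its fluorescence ratio to flatter it. Where background hides the cells, label the images confounded and plate dentin samples instead.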